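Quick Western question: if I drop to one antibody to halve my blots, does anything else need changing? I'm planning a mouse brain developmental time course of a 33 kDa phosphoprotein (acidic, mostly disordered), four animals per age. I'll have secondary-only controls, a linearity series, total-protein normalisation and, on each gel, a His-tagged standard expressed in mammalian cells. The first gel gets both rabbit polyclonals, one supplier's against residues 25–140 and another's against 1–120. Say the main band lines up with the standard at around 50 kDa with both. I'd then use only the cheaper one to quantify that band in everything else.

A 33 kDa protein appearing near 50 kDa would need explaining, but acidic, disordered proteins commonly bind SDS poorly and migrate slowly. Does the first gel then prove that this band is yours? Both antibodies were raised against residues 25 to 120, so their agreement could be the same mistake made twice. Being strongest is no proof either, since an abundant cross-reactant can outshine a scarce target. That leaves much resting on a standard whose tag the brain protein lacks.

How far that tag moves it has to be measured. The empirical warning, from a narrow base, is that even a His tag can shift a protein like this noticeably upward, into line with a probable off-target shared by overlapping antibodies. The genuine band can be a weak one beneath it, though being lower does not make a band genuine.

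I would leave the 50 kDa band unassigned until you have done one more comparison. Run untagged and empty-vector transfections beside your standard and brain from an age rich in the transcript, and probe with your cheaper antibody and one against the opposite end. Look for a brain band that both recognise and that matches the untagged product. Switch to the cheaper antibody alone once it cleanly detects that band.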